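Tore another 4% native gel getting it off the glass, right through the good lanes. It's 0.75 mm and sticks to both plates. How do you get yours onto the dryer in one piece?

Don't lift the gel itself; let filter paper carry it. Before casting, treat one plate with Sigmacote or Rain-X so the gel stays on the other.

After the run, let the plates cool, lay them flat with the treated one uppermost, remove the spacers and slowly twist a plastic wedge in one corner. If the gel clings to both, squirt a little buffer into the gap.

Blot away excess liquid, smooth dry Whatman 3MM onto the gel, and peel it back from a corner. The gel grips dry paper much better than glass. Cover with cling film and dry, paper side down, at 80°C under vacuum for about 45 minutes.

If it still tears, go to 1 mm spacers or 5% acrylamide.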